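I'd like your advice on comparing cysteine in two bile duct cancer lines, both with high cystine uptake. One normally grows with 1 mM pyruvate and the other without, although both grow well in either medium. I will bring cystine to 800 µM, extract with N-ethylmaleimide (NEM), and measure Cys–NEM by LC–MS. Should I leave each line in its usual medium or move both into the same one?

Move both into the same medium, with the same pyruvate. In such cells, pyruvate binds cysteine as 2MTDC, an adduct that NEM extraction depletes. Adding pyruvate raises the adduct without lowering Cys–NEM, so equal signals from your two usual media might conceal unequal free cysteine.

Once pyruvate is matched, extract in 80% methanol with 0.5 mM NEM and 2 mm-free buffer of 2 mM ammonium formate, pH 7. Describe the result as chemically available cysteine, since NEM also draws cysteine from adducts that reverse during handling.

Separate media would cost you considerably more work. You would need parallel wells in 500 µL of plain 80% methanol for 2MTDC and triose phosphates. Any claim about free cysteine would also need an estimate of the bound share, using cysteine pre-reacted with excess pyruvate and run through both solvents. Cysteine's irreversible conjugates, 1DC and 3GC, could only lend support, and only with steady triose phosphates and export.

Nothing in your question requires different pyruvate, so use one medium and keep your NEM assay.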